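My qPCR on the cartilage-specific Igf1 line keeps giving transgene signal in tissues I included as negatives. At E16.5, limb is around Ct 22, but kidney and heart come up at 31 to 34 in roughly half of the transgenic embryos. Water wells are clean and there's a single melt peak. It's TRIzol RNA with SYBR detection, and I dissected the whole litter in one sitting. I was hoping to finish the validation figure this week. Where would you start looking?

I'd start with genomic DNA. TRIzol carries some over, and a multicopy transgene easily gives Cts in the low 30s with the correct melt peak and clean water wells. Run no-RT controls on the affected RNAs today, alongside their cDNA. If the Cts are within a cycle or two, DNA explains it. Treat with DNase for 30 minutes at 37 °C, inactivate or clean up, and remake the cDNA. If the construct has an intron, use primers across the splice junction.

If the signal needs RT, suspect carryover during dissection, including bits of rib or vertebra. Check whether it follows dissection order and tracks Col2a1 or Acan. Signal in wild-type littermates would also indicate contamination. The fix is to take soft organs first, with clean tools and fresh PBS for each embryo.

If both checks are clean, you may have slight real expression. Tissue-specific promoters can be briefly active in other organs early on, and a growth factor might preserve those cells, though that's only a possibility for Igf1. In situ hybridisation at several levels would locate any small clusters, with wild-type littermates as your negatives.

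You should still be able to finish this week. Assuming similar reference gene Cts, a gap of 9 to 12 cycles is roughly 500 to 4,000 times less than limb, which supports strong cartilage selectivity. Plot individual embryos relative to limb on a log scale, mark undetected samples as such, and show the no-RT and wild-type controls.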